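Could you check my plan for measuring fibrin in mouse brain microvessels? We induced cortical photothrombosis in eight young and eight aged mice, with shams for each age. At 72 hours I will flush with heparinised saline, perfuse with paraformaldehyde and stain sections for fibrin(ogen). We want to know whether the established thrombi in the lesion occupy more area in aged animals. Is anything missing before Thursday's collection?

Go ahead as planned. Flushing misleads when you are dating the start of clotting, because the earliest coagula drift or attach loosely and can be washed away. You are measuring established thrombi, which are firmly lodged and stay in place, so the flush helps by clearing plasma fibrinogen background.

Keep the perfusion volume and rate the same for every mouse, set the staining threshold on the shams, and measure positive area at matched levels through the lesion. Average the sections to give one value per animal, then compare the two ages.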